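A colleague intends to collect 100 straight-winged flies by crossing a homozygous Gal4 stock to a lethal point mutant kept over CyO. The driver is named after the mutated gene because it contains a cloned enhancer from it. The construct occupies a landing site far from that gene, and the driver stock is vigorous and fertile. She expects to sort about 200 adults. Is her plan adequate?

Most people would simply predict half straight wings, and here they would be right. Host-gene checks and small trial crosses matter when a driver chromosome may itself act as a mutant. For example, the *sickie* insertion 109-30-Gal4 fails to complement the lethal sick^NP0608, a briefly reported failure that means expecting few or no adults with both. Her construct, however, sits elsewhere and leaves the native gene intact, and the healthy homozygous stock shows that its chromosome carries no recessive lethal. She should proceed with about 200 adults, allowing her normal margin.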